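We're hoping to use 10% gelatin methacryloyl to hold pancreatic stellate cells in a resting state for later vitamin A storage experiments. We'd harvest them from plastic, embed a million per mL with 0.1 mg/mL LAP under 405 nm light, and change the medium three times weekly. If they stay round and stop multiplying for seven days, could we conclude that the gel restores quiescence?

Best answer: Your cells get both a new environment and exposure to the process that builds it. Whenever preparation acts on living cells, their response can be misattributed to the condition under study. Yeast with a force-sensitive adhesion protein, for instance, bind better after one trip through a centrifuge and resuspension, so washed cells give a false picture of the culture.

For you, the overlooked step is light curing. Injured cells also stay round and stop dividing, so you could credit the gel with calming cells that it had actually damaged.

So no, that result wouldn't establish quiescence. Your LAP concentration with even a modest 405 nm dose can halt proliferation and kill these cells with no gel present, probably through radicals.

Give them 5 mM N-acetylcysteine for two hours at 37 °C just before harvest, and remove it with three PBS washes. The gel will still set. Expect better, though incomplete, survival and star-shaped, connected cells within a week. Run live/dead staining on pretreated and untreated gels, and examine quiescence markers only once you know that the cells are alive.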